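Has a bacterium left a mouse's gut once it stops appearing in the droppings? Not necessarily. Faecal cultures can stay negative for weeks while the intestine remains colonised, for reasons unknown. Culture requires shedding as well as residence, and any test with a second requirement can miss cases that meet only the first.

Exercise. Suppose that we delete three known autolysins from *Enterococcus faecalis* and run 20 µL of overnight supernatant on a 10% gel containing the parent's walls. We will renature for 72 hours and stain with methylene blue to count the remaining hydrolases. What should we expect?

Solution. A band requires wall material to leave the gel, so cutting that releases nothing goes unrecorded. Cutting corresponds to residence, and release to shedding. Heavily cross-linked parental walls probably hold together after limited cutting, so the lane may well be blank although a hydrolase remains.

Such an enzyme can give a band on less cross-linked cells of the same background. Grow the parent's Δ*ponA* Δ*pbpF* Δ*pbpZ* derivative to an OD600 of about 0.3, then wash and autoclave it. Avoid substituting another strain, whose walls may be digested poorly. Strip half the cells with trichloroacetic acid, since removing wall polymers helps some enzymes and stops others. Cast each half separately at about 0.2% weight/volume, and run both beside identically prepared parental cells.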